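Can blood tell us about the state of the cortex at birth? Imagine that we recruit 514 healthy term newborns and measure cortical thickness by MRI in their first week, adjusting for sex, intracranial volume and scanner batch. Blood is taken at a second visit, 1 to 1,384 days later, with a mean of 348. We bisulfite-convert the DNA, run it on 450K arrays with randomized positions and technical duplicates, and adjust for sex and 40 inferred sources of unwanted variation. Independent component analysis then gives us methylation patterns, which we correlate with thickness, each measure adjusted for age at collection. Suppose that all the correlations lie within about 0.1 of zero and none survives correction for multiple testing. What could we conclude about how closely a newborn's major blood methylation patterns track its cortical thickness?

The blood was drawn, on average, almost a year after the scan, and sometimes nearly four years after, so for the most part we have not measured newborn methylation. Such a gap might matter little in adults, but blood changes rapidly in infancy. Nucleated red cells disappear, lymphocytes overtake neutrophils, and methylation shifts at many sites as the immune system matures. Adjusting for age removes the average trend, but cannot recover each child's pattern at birth. A real neonatal correlation of 0.3, for example, would appear as about 0.09 if later methylation correlated only 0.3 with its value at birth.

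We can conclude that the major patterns in later blood show little relation to thickness at birth, but we cannot say how closely a newborn's own patterns track it. Children sampled in their first weeks could give a hint, if there are enough of them. To answer the question properly, we need blood taken within days of the scan, perhaps from stored newborn screening spots.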